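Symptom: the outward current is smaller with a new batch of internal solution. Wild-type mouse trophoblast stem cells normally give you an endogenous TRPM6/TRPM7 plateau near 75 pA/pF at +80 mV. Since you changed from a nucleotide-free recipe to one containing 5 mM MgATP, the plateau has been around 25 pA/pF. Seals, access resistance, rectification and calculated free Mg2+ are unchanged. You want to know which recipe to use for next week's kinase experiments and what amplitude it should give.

**Likely cause.** This is normal MgATP inhibition and does not indicate loss of TRPM6. Despite the insensitivity reported for overexpressed heteromers, native TRPM6 only raises the IC50 from around 1.5 to 3.2 mM.

**Check.** Calculate the surviving fraction as 1 / (1 + ([MgATP]/3.2 mM)^1.8). At 5 mM it is about 0.3, which fits your plateau.

**Remedy.** Reduce MgATP to 1–2 mM and expect roughly 50–65 pA/pF. Test that estimate against interleaved nucleotide-free recordings, and use a positive control to confirm that the kinase pathway still works.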